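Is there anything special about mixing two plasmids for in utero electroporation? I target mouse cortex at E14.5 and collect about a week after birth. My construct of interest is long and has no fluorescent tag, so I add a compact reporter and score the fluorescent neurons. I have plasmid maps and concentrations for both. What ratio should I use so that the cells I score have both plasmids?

Fix the lengths first, because adjusting the ratio won't ensure that both plasmids reach the same cells. Your compact reporter will tend to label an extra fringe of deeper, earlier-born neurons, while the long construct favors superficial, later-born ones. People often expect the long one to dilute out and end up only in deep cells, but delivery seems to matter more. Small, supercoiled DNA probably moves farther into the tissue during the pulses and catches cells that have already left the ventricular surface.

Use a reporter about as long as your construct. Run both preps uncut to confirm similar supercoiling, and handle the stocks cold. With equal lengths, equal mass gives equal molarity, so 1.5 µg/µL of each is reasonable. Stay at or below about 4 µg/µL in total.

Then test a size-matched fluorescent pair, which should co-express without a difference in distance from the pia. Stain for your protein too, if you can. These checks are worthwhile because the evidence is modest, and weaker for supercoiling than for size.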